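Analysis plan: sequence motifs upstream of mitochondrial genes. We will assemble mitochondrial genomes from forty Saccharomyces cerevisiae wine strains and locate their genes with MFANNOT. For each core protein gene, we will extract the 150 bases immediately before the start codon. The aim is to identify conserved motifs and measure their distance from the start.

MFANNOT can assign false AUA starts under translation table 3, which would displace our windows and distort motif distances. Before extraction, we will annotate our strains and the curated S. cerevisiae reference with both table 3 and table 4, checking unedited starts against curated homologs. If the table 3 starts agree, they will stand. If table 4 recovers conserved AUGs in place of AUA calls, its coordinates will be our first choice for anchoring windows, after inspection for remaining boundary errors. Any proteins will be translated separately with table 3.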